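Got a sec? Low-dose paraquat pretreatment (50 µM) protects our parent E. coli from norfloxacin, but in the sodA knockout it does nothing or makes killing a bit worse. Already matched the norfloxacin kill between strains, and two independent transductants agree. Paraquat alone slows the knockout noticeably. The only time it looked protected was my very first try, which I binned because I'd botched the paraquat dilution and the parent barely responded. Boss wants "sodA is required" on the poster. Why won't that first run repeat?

Probably because your first run used a different dose. The parent barely responding suggests you added too little paraquat, and that may have been just right for a knockout that clears superoxide poorly. At 50 µM, which already slows it, damage could outweigh protection. It's only one botched run, but if that's right, sodA shifts the protective window and isn't required.

1. Reconstruct the first dose from your notes, or from the tube if you still have it.
2. Make fresh paraquat and test both strains at 0, 0.5, 1.5, 5, 15 and 50 µM, keeping your pretreatment time and matched norfloxacin kill. Include both transductants and repeat on three days.
3. Run paraquat-only controls at each dose, and calculate survival from CFU taken just before norfloxacin, so pretreatment toxicity isn't scored as antibiotic killing.
4. Plot protection against both dose and growth inhibition, to compare the strains at similar stress.

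If the knockout is protected at lower doses, you've recovered your first result. If it's never protected, from doses that do nothing up to those that slow growth, that run was probably noise, and "required" becomes reasonable, ideally backed by complementation.

Until then, I'd offer your boss "Protection by 50 µM paraquat is lost in the sodA mutant", with the growth defect shown alongside. That stays true either way.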